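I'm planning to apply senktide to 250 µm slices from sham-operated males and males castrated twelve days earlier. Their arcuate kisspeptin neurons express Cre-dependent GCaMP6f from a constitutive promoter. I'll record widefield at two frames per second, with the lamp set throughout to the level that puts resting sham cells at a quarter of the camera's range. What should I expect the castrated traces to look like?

Your lamp setting comes from the controls alone, which assumes that both groups start from about the same brightness. But equal amounts of a sensor needn't give equal light. Its output also depends on conditions inside the resting cell, and a treatment can change those.

Your sham cells leave room for a fourfold increase. A castrated cell that started three times brighter would sit at three quarters of the range, and could rise by only a third. I would therefore expect high baselines and flat-topped peaks, which could pass for a weak response even though gonadectomized tissue responds more strongly to senktide.

A shift of that size is realistic. These neurons can be severalfold brighter at rest after gonadectomy, without evidently more indicator or more frequent events, although the direction is better established than the size. Pilot both groups with your highest senktide concentration before settling on the lamp level. If no one level suits both, hold exposure and gain constant and adjust the light until the baseline histograms match, starting with the 90th percentile of pixel intensity below about 30% of the range. Measure and record the delivered power, and confirm that no cell saturates at its peak.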